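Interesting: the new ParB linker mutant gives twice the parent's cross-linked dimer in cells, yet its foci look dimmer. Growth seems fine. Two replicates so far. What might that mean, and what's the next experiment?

My best guess is that the mutant forms more closed clamps, but fewer of them stay near parS. Assuming your cysteine reports gate closure, cross-linking counts closed ParB anywhere in the cell, while a focus shows only local concentration. In B. subtilis at least, much of the ParB in normal foci appears to have an open gate, so more dimer need not mean more loading. Normal growth says little, since many species tolerate substantial ParB defects.

I'd consider these explanations, in this order:

1. The clamps stay closed longer and slide further. That would spread the fluorescence out and give a lower, broader ChIP profile around parS.
2. The clamps close without loading. The linker change could allow closure away from parS, leaving ParB unable to bind there. You would expect more diffuse fluorescence and a lower ChIP signal without broadening. Slower CTP hydrolysis could cause both this and wider spreading.
3. The mutation changes cross-linking efficiency or protein abundance. Better cysteine geometry could raise the dimer yield without more closure, while lower expression or tag cleavage could dim the foci.

The next experiment I'd do is ChIP-seq with a spike-in, or ChIP-qPCR at parS and roughly 2, 5, 10 and 20 kb away. Compare the signal across the whole enriched region as well as its shape. A broader profile would make CTP hydrolysis the next thing to measure.

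Meanwhile, get a third replicate, expressing dimer as a fraction of total ParB, since doubling a barely detectable band may mean little. Check protein levels and tag integrity on a western. From your existing images, measure both whole-cell fluorescence and the fraction in foci. An unchanged total with dimmer foci supports redistribution.

To test for closure without loading, repeat the cross-linking with parent and mutant in a strain lacking parS sites, or with a mutation that blocks parS binding. The parent may already be near background and barely change. If the mutant stays high, it is closing independently of parS. If it drops, wider spreading becomes the favourite. If you have purified protein, a faster version is a BMOE time course with no nucleotide, 1 mM CTP alone, and CTP plus parS. Extra dimer with CTP alone points to premature closure, while extra dimer without nucleotide suggests altered geometry or a gate that closes by itself.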